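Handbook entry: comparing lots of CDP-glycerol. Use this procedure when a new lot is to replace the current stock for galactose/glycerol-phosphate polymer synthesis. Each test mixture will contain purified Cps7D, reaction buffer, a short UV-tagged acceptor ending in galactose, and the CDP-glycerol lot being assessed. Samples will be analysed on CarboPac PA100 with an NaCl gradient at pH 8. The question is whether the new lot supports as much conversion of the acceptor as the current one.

1. Use anion exchange as the readout. Extension is obscured when short acceptors gain galactose and glycerol-phosphate together, because their earlier and later shifts roughly cancel. These mixtures contain no UDP-galactose, so the reaction ends after one glycerol-phosphate transfer, which gives a visibly later peak.
2. Incubate both lots at the same nominal concentration, with the same enzyme, acceptor and reaction time. Any difference in conversion then reflects the donor.
3. Inject unreacted acceptor first, followed by the two reactions. The first run fixes the starting position against which the later product is identified.
4. Integrate the two tagged peaks and calculate conversion as product area divided by the sum of product and acceptor areas. Both compounds carry the same tag, so this ratio corrects for differences in injection volume.
5. Read signal at the starting position as unreacted acceptor, since the product has moved away from it. Accept the new lot when its conversion matches that of the current stock within the assay's normal variation.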